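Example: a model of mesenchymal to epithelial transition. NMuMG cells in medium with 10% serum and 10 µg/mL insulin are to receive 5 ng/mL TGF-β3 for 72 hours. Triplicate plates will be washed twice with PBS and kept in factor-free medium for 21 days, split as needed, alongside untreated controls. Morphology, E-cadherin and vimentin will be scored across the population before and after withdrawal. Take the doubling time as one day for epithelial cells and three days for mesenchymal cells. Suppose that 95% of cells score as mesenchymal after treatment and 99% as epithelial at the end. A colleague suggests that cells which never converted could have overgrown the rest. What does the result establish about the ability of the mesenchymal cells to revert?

A washout experiment reads most cleanly in a uniformly converted population, or one in which the cells divide little or at similar rates. Only then does a change in the population have to reflect a change in individual cells. Your cultures have neither property: 5% did not score as mesenchymal, and epithelial cells double three times as fast.

We can work out whether that is enough by assuming that no cell reverts. Over 21 days, an epithelial 5% doubles 21 times, while the mesenchymal 95% doubles seven times. That gives the epithelial cells a 16,384-fold advantage, turning a starting ratio of 1:19 into about 860:1, or 99.9% epithelial. They would pass 99% at around day 16 or 17. Even if only about 0.6% of the starting cells were truly epithelial, you would reach your result. Splitting keeps this competition running without resetting the proportions, and the untreated controls cannot reveal it.

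Your colleague's explanation is therefore sufficient on its own. The result shows that the culture becomes epithelial again, but it does not establish that any mesenchymal cell reverted. NMuMG cells may well revert, but this endpoint would look much the same either way.

To find out, follow individual, verified mesenchymal cells after withdrawal by time-lapse imaging, ideally with an E-cadherin reporter, and stain their descendants for both markers. Population scoring with cell counts over the first few days would also help. Overgrowth alone predicts about 12% epithelial cells at day two and 17% at day three, so an epithelial majority by then, without substantial cell loss, would support real reversion.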